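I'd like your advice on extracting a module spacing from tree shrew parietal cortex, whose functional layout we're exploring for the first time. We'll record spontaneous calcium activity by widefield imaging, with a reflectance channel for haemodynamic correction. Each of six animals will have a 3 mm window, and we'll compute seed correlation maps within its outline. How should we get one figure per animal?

Most people would ask first about blood-flow signals, which your reflectance channel addresses. The harder issue is that you want the size of a pattern whose existence is still open. An algorithm told to choose the best scale will choose one even from a blank field, probably taking its cue from where the field ends.

In ferret cortex, wavelet fits give plausible spacings for completely uniform maps. I suspect the same could happen in your shrews, so that six matching windows would pass for a conserved cortical layout.

Wavelets are reasonable, provided that each estimate is tested against its own window with no pattern in it. Look first for repeating patches, and for correlation that dips and rebounds with distance. Fit the real maps, then fill each animal's outline with a constant correlation and refit without changing any setting. Compare the six pairs with a paired test. If patches are missing or the estimates don't separate, report that modular spacing could not be established.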